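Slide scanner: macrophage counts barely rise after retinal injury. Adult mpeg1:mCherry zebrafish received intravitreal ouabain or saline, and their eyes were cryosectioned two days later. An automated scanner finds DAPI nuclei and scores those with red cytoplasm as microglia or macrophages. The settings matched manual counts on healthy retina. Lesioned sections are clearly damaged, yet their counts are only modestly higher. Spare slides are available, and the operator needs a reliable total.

Most people first lower the red threshold. That risks counting autofluorescence, and it cannot recover cells without reporter signal. Although mpeg1:mCherry marks essentially every leukocyte in healthy retina, many apparent macrophages lack it 24–72 hours after a destructive lesion. Settings validated on controls therefore undercount injured eyes.

Change what the scanner counts:

1. Stain spare slides from both groups with anti-zebrafish L-plastin, a far-red secondary and DAPI.
2. Accept every intact nucleus enclosed by L-plastin signal. Remove any requirement for red, including a double-positive rule, and reject engulfed pyknotic nuclei. Verify some lesioned fields by eye.
3. Report cells per 100 µm along the base of the outer nuclear layer, since swelling distorts area.
4. Stain neighbouring sections for Mpx and with H&E. If neutrophils are rare and irregular, vacuolated, debris-laden cells dominate, the total approximates microglia plus macrophages. Otherwise, subtract neutrophils or report total leukocytes.

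The size of the shortfall is not established. Measure yours as 1 − (double-positive cells / L-plastin-positive cells). Amplifying mCherry with an antibody is an untested remedy.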